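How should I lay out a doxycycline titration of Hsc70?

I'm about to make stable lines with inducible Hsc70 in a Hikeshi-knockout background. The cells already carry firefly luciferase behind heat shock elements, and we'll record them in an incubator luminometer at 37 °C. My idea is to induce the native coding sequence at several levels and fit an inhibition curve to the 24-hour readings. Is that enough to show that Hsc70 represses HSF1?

Put a classical nuclear localization signal on Hsc70 before you make the lines. That sends it through importin-α/β, so it can reach HSF1 without Hikeshi.

With the native sequence, I would expect your inhibition curve to run uphill. More doxycycline mostly gives you more cytoplasmic chaperone, while HSF1 sits in the nucleus. Firefly luciferase, however, is a fragile HSP70 client right there in the cytoplasm. Light scales with synthesis rate times active lifetime, so protecting the enzyme could increase it with no change in transcription.

Here is the rest of the workflow:

1. Make matched untargeted and export-tagged lines as location controls. Titrate all three, include an empty-vector line given doxycycline, and check localization by microscopy.
2. Put Hikeshi back in separate cells for an independent rescue.
3. Express cytoplasmic or nuclear luciferase constitutively, with and without chaperone induction. Give half the wells 25 μg/ml cycloheximide for two hours. Retention is treated light divided by untreated light, and higher retention suggests longer-lived enzyme.
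4. At every dose, divide your reporter reading by that from parallel wells expressing the identical firefly variant constitutively. Renilla may depend on chaperones differently, so it may not cancel the effect.
5. Run qPCR for HSPA1A, DNAJB1 and HSPH1, and knock down HSF1 to verify that they depend on it. Skip barely expressed genes, which have little room to fall.

You can claim repression if light and transcripts both go down. Extra light with better retention and flat transcripts points to stabilized luciferase. If the transcripts climb as well, consider real HSF1 activation.

The uphill prediction rests on transient GFP fusions in a single knockout cell type, and its mechanism hasn't been tested directly, so let your untargeted line show you its size. Don't assume it carries over to heat shock, normal import or other reporter enzymes.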